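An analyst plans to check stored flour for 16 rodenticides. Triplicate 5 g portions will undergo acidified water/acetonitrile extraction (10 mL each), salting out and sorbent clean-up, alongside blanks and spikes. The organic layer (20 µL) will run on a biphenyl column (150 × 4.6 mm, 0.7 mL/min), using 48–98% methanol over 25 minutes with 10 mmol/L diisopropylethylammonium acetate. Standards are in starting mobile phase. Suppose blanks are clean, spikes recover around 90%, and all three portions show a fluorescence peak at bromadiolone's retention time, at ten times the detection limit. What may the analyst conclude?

The extracts are injected in a stronger solvent than the standards, which could broaden peaks or shift retention. For this to matter, the acetonitrile plug would have to carry the analyte appreciably along the column before being diluted. A 150 × 4.6 mm column holds roughly 1.5 mL of liquid, so 20 µL is little more than 1% of its volume and enters in under two seconds. Early, weakly retained compounds might broaden somewhat, but bromadiolone is hydrophobic and should be well retained at 48% methanol. The spikes were also injected in extract solvent, and their recovery of around 90% argues directly against a bias large enough to affect screening.

A second possibility is a fluorescent flour constituent eluting at the same time. It would have to survive clean-up, match the retention time and respond at the chosen wavelengths. Clean blanks make reagent contamination and carry-over unlikely and, if they are comparable flour, also count against ordinary matrix interference. A compound peculiar to this stored lot remains possible and would appear in all three portions, but nothing here points to one. It is the usual limit of identification by retention time and fluorescence.

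The signal is also large enough to interpret. Ten times the detection limit is roughly three times a conventional quantification limit, so baseline noise is not a credible explanation.

The analyst may conclude that the flour screens positive for bromadiolone and very probably contains it. Its concentration can be estimated from the calibration, with 1 µg/mL in the extract corresponding to about 2 mg/kg in flour, and reported alongside the recovery. The lot should be held, with identity confirmed by LC-MS/MS if regulatory or legal action will follow. The injection solvent does not need changing.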